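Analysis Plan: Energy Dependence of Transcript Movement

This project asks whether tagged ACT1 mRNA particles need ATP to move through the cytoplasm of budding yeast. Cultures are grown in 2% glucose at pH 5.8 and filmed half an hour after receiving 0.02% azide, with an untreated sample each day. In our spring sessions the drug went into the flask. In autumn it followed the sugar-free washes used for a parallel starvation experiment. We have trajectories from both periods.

Azide slows yeast particles far more when added directly than when supplied with glucose after washing, with roughly double the fractional loss. Stronger cytosolic acidification may be responsible, though that link is only correlative. We will therefore analyse spring and autumn separately, calculating 1 − K(treated)/K(untreated) from mean square displacement slopes. We will then repeat both deliveries on one split culture, measuring ATP, cytosolic pH and volume. If sorbate matched for pH, or NaCl matched for shrinkage, reproduces the slowing, we will not claim that the movement requires ATP.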